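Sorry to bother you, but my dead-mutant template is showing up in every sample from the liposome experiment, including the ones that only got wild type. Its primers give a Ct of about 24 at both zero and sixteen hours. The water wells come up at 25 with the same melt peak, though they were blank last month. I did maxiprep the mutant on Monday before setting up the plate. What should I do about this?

Your maxiprep has most likely contaminated a qPCR reagent or your pipettes. Water at Ct 25 with the same melt peak means the sample signal is mostly background, so don't interpret this plate's mutant values.

1. Clean the bench and pipette exteriors with fresh 10% bleach, leave for ten minutes, and rinse.
2. Replace the water, master mix and primer dilutions. Set up with filter tips, away from plasmids and PCR products.
3. Run only blanks and a positive control, adding the positive last. If blanks still amplify, borrow clean pipettes and reorder the primers.
4. Once blanks are clean, rerun your samples. If the wild-type-only samples remain positive, test the wild-type stock and repeat the experiment with clean materials.

In future, set up plates before handling maxipreps.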